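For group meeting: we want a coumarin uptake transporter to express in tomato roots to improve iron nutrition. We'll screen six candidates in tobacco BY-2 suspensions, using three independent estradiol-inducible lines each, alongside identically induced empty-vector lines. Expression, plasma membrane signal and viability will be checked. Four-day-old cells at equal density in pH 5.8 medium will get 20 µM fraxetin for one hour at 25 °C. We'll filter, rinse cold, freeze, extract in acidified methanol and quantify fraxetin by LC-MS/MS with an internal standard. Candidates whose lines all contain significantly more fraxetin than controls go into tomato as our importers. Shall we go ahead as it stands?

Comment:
We are treating the fraxetin left in an extract as a record of how much entered the cells, so we should consider what happens during that hour. In the medium, this catechol can oxidise or bind iron, but pH 5.8 slows oxidation and every line faces the same conditions. Some will cling to walls, and some will diffuse in as the neutral molecule. The cold rinse and induced empty-vector lines account reasonably for both, although passive entry will narrow our window.

Once inside, though, fraxetin meets tobacco glucosyltransferases. These cells readily convert hydroxycoumarins to glucosides, as they do with their own scopoletin, and store them in the vacuole. An hour at 25 °C could turn much of our substrate into fraxin or related conjugates. Acidified methanol should extract those, but without heating it will hardly hydrolyse them, and our fraxetin measurement would miss compounds with a different mass and retention time. The internal standard corrects for analytical losses and cannot recover what living cells have converted.

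Would equal metabolism across lines preserve the ranking anyway? It might if the free pool rose measurably with influx. But if conjugation keeps pace, a good importer could take up several times more while leaving only a trace of free compound, hidden beneath wall-bound carryover. Conversely, a line that conjugates slowly could look like an importer. Three independent lines would reproduce a shared metabolic problem, and our expression, localisation and viability checks would all pass. We would risk spending months transforming tomato after discarding our best candidate.

We should change the readout before screening. We'll split each extract, measure one half directly and the other after buffering and β-glucosidase treatment, and select candidates on total fraxetin above the empty-vector controls. A fraxin spike in control extract will confirm that hydrolysis is complete and the released fraxetin survives. We can't know the converted fraction yet, but substantial conjugation is likely enough that free fraxetin alone shouldn't decide what goes into tomato.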